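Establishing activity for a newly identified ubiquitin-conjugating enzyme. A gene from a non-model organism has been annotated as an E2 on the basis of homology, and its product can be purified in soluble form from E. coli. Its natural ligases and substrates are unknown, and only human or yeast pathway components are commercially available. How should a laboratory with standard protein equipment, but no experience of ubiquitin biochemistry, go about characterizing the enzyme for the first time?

Start by testing whether it forms a thioester with ubiquitin, which needs no ligase or substrate. Human E1 and ubiquitin usually work across eukaryotes. Buy both, plus UBE2D2 as a positive control, and make a mutant of your enzyme with the predicted catalytic cysteine changed to alanine.

Mix 100 nM E1, 3 µM E2 and 30 µM ubiquitin in 50 mM HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2 and 2 mM ATP. Incubate at 25 to 30 °C, sample at 5 and 30 minutes, and run a Coomassie-stained 15% gel. Use nonreducing sample buffer, do not boil, and desalt away storage DTT, since losing the thioester is the usual beginner's mistake.

Look for a band about 8 kDa above the E2 that requires ATP, E1 and the cysteine, and disappears on heating with 100 mM DTT. A resistant band suggests self-ubiquitination on lysine.

Next, test transfer by autoubiquitination of two or three promiscuous ligases, such as CHIP and NEDD4, at about 0.5 µM for an hour. Use an anti-ubiquitin blot with no-E2, no-ligase and cysteine mutant controls. Infer transfer only if the smear needs the cysteine, because an inactive E2 can sometimes support a smear with a truncated HECT ligase even when the no-E2 lane is clean. A negative may only mean the wrong partner. If yours resembles Ubc13/UBE2N, run these reactions with and without a UEV partner, and look for monoubiquitination and free chains too.

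If UBE2D2 charges but yours does not, try a fresh prep, remove the tag, and try yeast E1. Also check whether its closest relatives carry SUMO or NEDD8, which need their own E1s.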